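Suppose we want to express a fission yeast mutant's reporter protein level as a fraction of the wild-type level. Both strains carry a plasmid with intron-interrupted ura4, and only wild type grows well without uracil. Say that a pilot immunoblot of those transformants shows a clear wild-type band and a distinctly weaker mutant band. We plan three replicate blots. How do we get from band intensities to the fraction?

Within the linear range, a band's intensity is I = kLP + B, where k is detection sensitivity, L is loading, P is reporter abundance and B is background. Thus P is proportional to (I − B)/L, and k cancels between lanes on one blot:

Fraction = [(I − B)/L for mutant] / [(I − B)/L for wild type].

A weak plate reporter can leave even wild type near background, making this ratio unreliable and calling for an intermediate reporter. Your pilot already shows a clear denominator and a smaller numerator. Keep the plasmid, calculate the fraction for each replicate and report the mean and spread.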